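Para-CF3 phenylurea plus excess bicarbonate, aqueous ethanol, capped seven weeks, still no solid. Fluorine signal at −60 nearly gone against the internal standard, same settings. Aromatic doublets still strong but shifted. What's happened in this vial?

Most likely the CF3 has hydrolysed to carboxylate, leaving the para-ureidobenzoate and releasing fluoride. Aryl CF3 groups are usually robust, but deprotonating a para NH lets the ring expel fluoride, and water then finishes the job. Bicarbonate is mild, but seven weeks is a long time, and the pH rises if any carbon dioxide escapes. The strong, shifted doublets fit a para-substituted ring that is still dissolved but has a new substituent. The extra charge would also help explain why nothing has crystallised.

The quickest check is negative-mode electrospray. Look for an ion 23.998 below the parent, allowing for a doubly charged version too. Then rerun the fluorine spectrum with a window reaching −200 ppm. Fluoride comes near −120, depending on solvent, and fluorosilicate or fluoroborate species from the glass at roughly −130 to −150. These can be broad or lost to the glass, so their absence doesn't rule it out. An HMBC correlation from the downfield doublet to a carbon near 170 to 175 ppm would confirm the carboxylate.

The urea may also have cleaved, although that alone would give the trifluoromethylaniline, which still has a strong CF3 signal nearby. Both reactions together would give 4-aminobenzoate, with m/z 136 and an upfield doublet near 6.7 ppm. In ethanol, also check for some ethyl ester, 4 above the parent. Precipitation or evaporation would have removed the aromatic signals along with the fluorine.

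Waiting longer won't recover the compound. Check that your stock is intact, then start again with no more than one equivalent of base per acidic group you mean to deprotonate, or none if it is a simple neutral urea. Make the salt cold, remove the water promptly, and try diffusing ether into acetonitrile or dry ethanol in the fridge. Check the fluorine spectrum after a day and a week.

If you want the product from this vial, acidification should precipitate it, but remember that acidifying fluoride generates HF.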